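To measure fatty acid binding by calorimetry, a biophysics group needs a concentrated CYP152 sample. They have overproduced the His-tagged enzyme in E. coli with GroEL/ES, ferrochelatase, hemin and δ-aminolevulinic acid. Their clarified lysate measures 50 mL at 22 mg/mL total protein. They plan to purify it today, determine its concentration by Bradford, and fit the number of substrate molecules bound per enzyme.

Question 1: What could distort the fit?

Despite the supplements, perhaps half the molecules lack heme and may bind substrate differently. Bradford counts them anyway.

Question 2: What should precede purification?

The lysate needs 16 hours with 0.02 mg hemin per mg total protein, here 22 mg, followed by centrifugation. Filling vacant sites yields approximately 1.5 times as much holoenzyme.

Question 3: Can they then assume full loading?

No. Occupancy plateaus around 75%, and evidence across enzymes is limited. They should measure heme per protein and confirm a substrate-induced spectral shift before interpreting stoichiometry.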